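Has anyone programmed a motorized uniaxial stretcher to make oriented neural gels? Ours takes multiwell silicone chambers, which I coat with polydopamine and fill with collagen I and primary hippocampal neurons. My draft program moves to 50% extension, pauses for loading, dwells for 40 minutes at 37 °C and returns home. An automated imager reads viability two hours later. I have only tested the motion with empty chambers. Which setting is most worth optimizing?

The usual approach is to let the gel set and then tune the strain against a same-day viability reading, but that reading misses delayed death. Returning from 50% extension after setting can kill most neurons within three days, including freshly isolated, rounded cells. A motor compresses the gel just as a manual clamp does.

Optimize the dwell. Load ice-cold, neutralized collagen with cells, pause for about five minutes at room temperature, and return home while the mixture is still partly fluid. Then warm it for 30 minutes at 37 °C and add medium. With this order even 50% preserves survival, although 30–40% gives enough alignment.

Fill the wells quickly, because they share one release but each starts gelling when loaded. A warm instrument also speeds gelation, so image labelled collagen in your own chambers and program the shortest dwell that aligns well. Nobody knows the latest safe release.

Move the live/dead imaging to day 3, add a metabolic assay, and include an unstretched chamber to verify survival on your instrument.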